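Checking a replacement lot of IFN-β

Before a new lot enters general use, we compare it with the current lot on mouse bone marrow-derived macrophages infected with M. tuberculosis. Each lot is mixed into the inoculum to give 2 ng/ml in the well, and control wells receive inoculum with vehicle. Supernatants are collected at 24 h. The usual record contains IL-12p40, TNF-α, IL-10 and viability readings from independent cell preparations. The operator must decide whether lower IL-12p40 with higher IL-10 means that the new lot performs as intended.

A hasty sign-off based on raw concentrations could mistake a weakly responding cell preparation for active interferon. Each lot must be judged against infected controls from the same preparation.

The expected direction needs only a brief check. IFN-β can raise IL-12p40 and TNF-α, despite raising IL-10, when macrophages receive it 8–12 h before infection. In this procedure it is in the inoculum, so the cells have no advance exposure. Suppression is the correct expectation, and the ordinary comparison is sufficient without a timing series.

1. Confirm that infected vehicle wells give cytokine readings within the standard curves. A reduction cannot be measured reliably from a baseline near the detection limit.
2. Compare viability across groups, because cell loss can also lower secretion.
3. For each preparation, divide the IL-12p40 concentration with each lot by the infected vehicle concentration. This accounts for differences in overall responsiveness. Percent suppression is 100 × (1 − ratio).
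4. Examine the current lot first, since it is the positive control. Expect it to remove more than half of the p40, using the lab's own records to set the acceptable range. If it fails, repeat the assay before judging the replacement.
5. Calculate the same ratios for TNF-α and IL-10. Falling TNF-α with rising IL-10 supports the normal response and argues against a general failure of secretion.
6. Compare the two lots across the independent preparations. Replicate wells from one preparation show only technical variation.
7. Accept the new lot if its ratios agree with those of the current lot within the tolerance set beforehand. Record the lot number, dose and protocol so that later checks are comparable.

When these checks pass, lower IL-12p40 with higher IL-10 can be read at face value, and the lot can be released for this assay.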